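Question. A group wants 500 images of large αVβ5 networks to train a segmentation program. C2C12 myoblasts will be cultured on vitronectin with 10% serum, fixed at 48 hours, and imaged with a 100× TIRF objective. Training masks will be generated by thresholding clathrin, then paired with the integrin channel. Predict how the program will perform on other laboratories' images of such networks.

Model answer. Both the examples and their labels are obtained indirectly, the first through a known ligand and the second through an associated protein. A ligand may yield the desired structure only much later, and an associated protein may mark only fragments. A program inherits both errors while scoring well on its own data.

Vitronectin cultures need about ten days to make large networks, so this collection will contain few. Where one does occur, the mask will omit most of it, perhaps four fifths on the limited evidence available. The program will probably find small plaques and badly underestimate networks elsewhere.

The group should grow the cells on fibrillar collagen I, where networks arise in one to three days for reasons still unknown. Cold collagen at pH 7.4 should be spread thinly enough for TIRF and polymerized for 30 minutes at 37 °C, with fixation 48–72 hours after seeding. Masks should follow interconnected integrin and stonin1 staining, excluding retraction fibers. Clathrin plaques belong in a separate label, from which coverage within each network can be calculated.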